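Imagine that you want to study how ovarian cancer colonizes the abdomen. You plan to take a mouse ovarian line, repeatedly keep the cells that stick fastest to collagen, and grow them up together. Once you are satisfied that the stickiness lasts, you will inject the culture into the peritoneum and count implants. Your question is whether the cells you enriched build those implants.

Now, what is in that syringe? Selection changes proportions, and it can leave plenty of cells that are genetically much like the original line, even when the trait holds for months. Those cells can end up making the tumors. Select the breast line MDA-MB-231 for invasion, and near-tetraploid cells become the majority, yet nearly every tumor comes from the parental-like minority. Personally, I think the near-tetraploid cells are just bad at starting tumors, though it would take injecting them alone to persuade you.

Your ovarian culture might behave differently, but counting implants cannot tell you. So begin by finding an inherited difference between the enriched and parental-like cells, such as ploidy or a copy-number change. Measure each population's share in the batch going into the syringe. Then measure it again in each implant, leaving host cells out of the count.

Where you recover both populations, name both. Where you recover only parental-like cells, give them the credit, and leave that implant out of your tally for the enriched cells.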